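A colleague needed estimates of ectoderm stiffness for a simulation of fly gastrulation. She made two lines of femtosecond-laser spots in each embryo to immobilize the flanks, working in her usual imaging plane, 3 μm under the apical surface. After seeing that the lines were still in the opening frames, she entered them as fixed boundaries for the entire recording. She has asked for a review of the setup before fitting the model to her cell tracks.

The fit should wait, because these boundaries are unlikely to stay fixed. Spots placed 2–5 μm under the surface grip initially and then separate from the vitelline membrane. A model that forbids this motion will absorb it into the material parameters and distort the stiffness estimates. The opening frames offer no reassurance, as the flanks are naturally almost motionless then.

She should make a full-length kymograph across each line and mark when ventral movement resumes on each side. At that frame, she should free the corresponding boundary or stop fitting. There is no established holding time that she could substitute for this inspection.

For boundaries that survive invagination, she needs new embryos cauterized at the contact between epithelium and membrane, with the focus following that curved contact along the body axis. Suitable initial settings are 1,030 nm, 50 MHz, 40 ms and about 200 mW at the filled back aperture of a 1.1 NA water objective. The advice on depth is experiential and tearing remains possible, so the new recordings need the same inspection.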